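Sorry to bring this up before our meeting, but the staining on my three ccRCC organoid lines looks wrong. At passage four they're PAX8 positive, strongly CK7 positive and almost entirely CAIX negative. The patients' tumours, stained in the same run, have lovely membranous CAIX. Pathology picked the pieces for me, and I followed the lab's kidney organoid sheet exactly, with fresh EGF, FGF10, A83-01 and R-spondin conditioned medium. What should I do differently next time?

The likeliest explanation is that normal kidney epithelium has overgrown the tumour cells, so next time I'd leave out A83-01 and R-spondin and check identity earlier. PAX8 marks both cell types, but strong CK7 with absent CAIX fits normal tubular cells, and your tumour controls show that the stain worked. This is common even with careful sampling, because those two supplements help normal kidney grow, while adult ccRCC generally doesn't need them.

To confirm, test the three lines for each patient's VHL mutation or 3p loss. If those changes are absent, keep the lines as potential matched normals. If they're present at low levels, try sorting CAIX positive cells from your earliest frozen vials. A high tumour fraction would instead suggest altered expression or an organoid fixation problem, though both are less likely.

For the next case, ask for two or three viable regions well away from the kidney boundary. Digest briefly to small clusters, then divide them between the usual medium and a version without A83-01 and R-spondin. FGF10 can go too, but keep EGF, which most of these tumours need even though VHL loss induces their own EGFR ligands. The change may reduce the normal cells' advantage, though it isn't guaranteed, so plate adjacent normal kidney in both media to check that it slows while the tumour keeps growing. With enough material, add a CAIX enriched culture too.

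Stain and genotype at passage one or two, and keep the slow wells, since the fastest growers are often normal. If overgrowth continues, use short-term tumour fragment cultures. For the meeting, bring the paired images, and pause tumour experiments on these lines until they're genotyped.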